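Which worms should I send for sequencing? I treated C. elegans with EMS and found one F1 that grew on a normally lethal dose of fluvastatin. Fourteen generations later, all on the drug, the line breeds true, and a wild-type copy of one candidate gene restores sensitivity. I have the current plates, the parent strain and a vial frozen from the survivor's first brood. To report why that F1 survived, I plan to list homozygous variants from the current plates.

Best answer: Sequence the first-brood vial alongside the parent, and keep heterozygous calls. Rescue suggests a recessive loss of function, yet your F1 presumably had only one mutant copy. It may have survived through a second heterozygous recessive mutation in the same pathway. Continued selection can fix the allele that suffices when homozygous while a partner in an essential gene disappears, leaving a line that breeds true and is rescued by one gene. Evidence for such loss is thin, so recreate your allele and test heterozygotes at the original dose. If they die, look for the partner.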